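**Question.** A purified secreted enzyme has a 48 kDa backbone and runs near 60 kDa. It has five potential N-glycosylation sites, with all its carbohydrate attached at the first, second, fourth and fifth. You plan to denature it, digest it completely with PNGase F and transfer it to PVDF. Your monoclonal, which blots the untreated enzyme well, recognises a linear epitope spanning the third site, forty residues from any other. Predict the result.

**Model answer.** Modifying a molecule before detecting it through one small patch raises the possibility that a change of form will be mistaken for disappearance. With an epitope across a glycosylation site, PNGase F can indeed blank a lane, probably because releasing the glycan leaves a charged aspartate in place of asparagine.

However, the enzyme makes that conversion only where a glycan is attached. The third site carries none, so its asparagine remains and the antibody meets the same sequence in both samples.

Expect a clear, sharper band near 48 kDa, compared with 60 kDa untreated. Run the blot normally and attribute the shift to removal of the four glycans.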